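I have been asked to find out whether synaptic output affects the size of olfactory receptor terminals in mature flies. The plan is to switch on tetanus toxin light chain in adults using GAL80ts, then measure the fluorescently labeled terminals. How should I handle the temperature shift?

I could end up measuring injury if I default to 30°C, since this toxin can damage these axons even when confined to adulthood. I want the gentlest induction that still blocks output. Younger flies and warmer shifts seem worse, though only anecdotally. As a first try, I will rear at 17°C, hold adults there for eight days, and induce at 27.5°C for about four days. I will inspect axons blind beside inactive-toxin controls and test the block through projection neuron responses. I will keep that schedule if the axons prove both intact and silenced.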